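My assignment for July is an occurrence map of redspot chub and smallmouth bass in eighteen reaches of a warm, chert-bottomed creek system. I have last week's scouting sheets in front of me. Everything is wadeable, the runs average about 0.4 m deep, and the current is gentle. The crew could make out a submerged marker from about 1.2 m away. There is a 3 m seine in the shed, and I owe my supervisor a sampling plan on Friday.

Seine detection declines in hazy water, just as visual detection does. So 1.2 m of visibility gives me no reason to reach for the net. Snorkeling can still win at that clarity, and with open-water fish like mine it often records them two or three times as frequently. My runs are also about as deep as a snorkeler needs, whereas depth buys a seine nothing.

Friday's plan will therefore call for snorkeling. I will recheck visibility each morning, reserving capture for readings under 1 m, overly shallow reaches, or fish I cannot identify underwater. Two of us will take adjacent lanes up 120 m in good light, which is an hour at 2 m per minute. Each reach gets two dates, with clarity, depth, velocity and temperature logged.

The advantage is not guaranteed, so I will follow some swims with seine hauls and estimate each method's detection, p, in an occupancy model. My risk of overlooking an occupied reach after k independent visits is (1 − p)^k. If p were 0.6, two visits would leave 16%, and I would budget a third.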